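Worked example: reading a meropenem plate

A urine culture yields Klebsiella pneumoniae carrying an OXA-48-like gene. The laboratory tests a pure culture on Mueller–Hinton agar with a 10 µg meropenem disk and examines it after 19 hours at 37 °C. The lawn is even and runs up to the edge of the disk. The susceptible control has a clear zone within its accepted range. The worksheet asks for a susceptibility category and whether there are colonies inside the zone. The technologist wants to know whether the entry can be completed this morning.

Cells that survive inside a meropenem zone can be slow to form visible colonies. With OXA-48-like producers, a zone that looks empty at 20 hours may contain colonies by 40. A clear overnight zone is therefore undetermined in a heteroresistance screen, and the plate goes back into the incubator with its control.

This isolate, however, has grown right up to the disk. There is no clear area in which late colonies could emerge, and another day cannot change the reading. The overnight result stands, and the entry can be completed in the usual way.

Record the diameter as 6 mm, the width of the disk, and report the isolate as meropenem resistant. The control is in range, which supports the potency of the disks. In the field for inner colonies, write "not applicable, no zone", since "none" could be mistaken for a negative screen. State that the plate was read at 19 hours, and list the OXA-48-like gene as a separate finding. No further incubation is needed.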